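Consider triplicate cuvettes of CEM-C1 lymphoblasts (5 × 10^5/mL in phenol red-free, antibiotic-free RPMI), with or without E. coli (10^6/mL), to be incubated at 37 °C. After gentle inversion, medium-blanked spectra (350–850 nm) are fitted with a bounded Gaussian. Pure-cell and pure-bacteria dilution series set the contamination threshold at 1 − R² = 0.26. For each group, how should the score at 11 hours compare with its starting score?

Your score responds to spectral shape, so the question is what changes that shape over 11 hours. Lymphoblasts are large scatterers with a broad spectrum that the Gaussian can approximate. Bacteria give a curve that climbs steadily towards the blue, which a Gaussian bounded around the cell shape fits poorly. Initially, 10^6 E. coli per mL contribute an optical density of only roughly 0.001–0.002, against roughly a tenth or more from the cells.

The incubated controls differ from fresh calibration samples in both cell number and debris. With a doubling time of about a day, the cells will increase by only roughly 40%, which mainly scales the spectrum. R² is insensitive to scaling, and your dilution series addresses concentration. Debris could mimic bacteria, but would have to rival the scattering of the intact cells. That would take extensive death, which is unlikely in a healthy culture at this density over 11 hours.

The threshold also comes from pure suspensions, whereas you are measuring mixtures in ageing medium. There is no phenol red to change colour on acidification, and inversion resuspends settled cells. Mixing does affect exactly when the threshold is crossed, but the margin should be large. Even doubling only hourly, the bacteria would reach their nutrient or oxygen limit within the run, at roughly 10^8–10^9 per mL, enough to rival or dominate the cell signal.

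You should see both groups start with similar low scores, below 0.26. At 11 hours, the uninfected cuvettes should remain near their starting score, while those with E. coli should have risen markedly and most likely exceed 0.26.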